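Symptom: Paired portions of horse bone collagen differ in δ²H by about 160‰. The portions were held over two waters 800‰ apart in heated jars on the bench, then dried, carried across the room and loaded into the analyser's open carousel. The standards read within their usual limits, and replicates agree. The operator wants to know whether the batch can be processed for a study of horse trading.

Process it normally. With the fractionation factor set to 1, the exchangeable fraction is f = 160/800 = 0.20. That would be suspicious after online, evacuated equilibration at 60°C for two hours, where about 6% is expected and older figures mislead. These portions were equilibrated offline, however, so the published 17–25% is the appropriate comparison.

Use each sample's own f in δnon-exchangeable = (δtotal − f × δwater) / (1 − f). Laboratories report mixed fractions, so confirm yours by repeating a house collagen with the same handling.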